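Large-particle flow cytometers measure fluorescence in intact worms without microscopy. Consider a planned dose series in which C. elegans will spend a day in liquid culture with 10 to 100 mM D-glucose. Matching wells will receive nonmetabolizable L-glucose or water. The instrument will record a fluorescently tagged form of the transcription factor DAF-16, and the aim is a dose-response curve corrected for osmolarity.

The customary correction subtracts the L-glucose curve from the D-glucose curve, which also removes anything L-glucose does beyond raising osmolarity. Such effects exist. On worm plates, one day of 40 mM L-glucose lowers a reporter for the insulin-like gene ins-1 in BAG neurons, as D-glucose does, although equimolar sorbitol does not. L-glucose also raises DAF-16 levels in the worm intestine, but there an osmotic cause remains possible. If L-glucose acts nonosmotically in the liquid assay, subtraction will distort the curve.

Include sorbitol wells at every concentration, and read them in the same session as water and both glucoses. Replace sorbitol with an unconsumed solute if the culture uses it up. At each dose, estimate how far each glucose lies from water and from sorbitol, with confidence intervals.

Three overlapping solute curves that depart from water suggest osmolarity and call for confirmation with an unrelated compound. At doses where D-glucose alone acts, the customary correction is adequate. Wherever L-glucose diverges from both water and sorbitol, correct with the sorbitol curve.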